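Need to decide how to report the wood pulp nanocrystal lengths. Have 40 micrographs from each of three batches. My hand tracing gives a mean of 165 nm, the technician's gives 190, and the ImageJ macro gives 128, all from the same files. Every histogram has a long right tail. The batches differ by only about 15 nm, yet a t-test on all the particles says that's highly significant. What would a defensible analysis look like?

Report each batch's distribution using one validated method, and don't claim a batch difference yet. Your methods disagree by 62 nm, four times that difference, and the t-test overstates significance because particles sharing a micrograph or grid aren't independent.

1. Overlay all three sets of measurements on five images. Look for the macro splitting rods or counting specks, and for people skipping short particles or tracing bundles.
2. Agree written rules for overlaps, bundles, edge particles and minimum size, then retest.
3. Remeasure with filenames blinded and shuffled, aiming for about 500 particles per batch across the images. Take every eligible particle in preselected areas. Use the macro if it now matches hand tracing; otherwise use one analyst, with a second repeating 10 to 20%.
4. Report histograms, counts, median and interquartile range, plus mean and SD for comparison with the literature. The right tail is normal, so keep it.
5. Get 95% confidence intervals for batch differences by bootstrapping whole micrographs, and state the analyst disagreement separately.

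A consistent bias largely cancels between batches, so 15 nm could be real if both analysts reproduce it. With only one grid per batch, though, it is inseparable from preparation variation. If the difference matters, measure three independently prepared grids from each.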